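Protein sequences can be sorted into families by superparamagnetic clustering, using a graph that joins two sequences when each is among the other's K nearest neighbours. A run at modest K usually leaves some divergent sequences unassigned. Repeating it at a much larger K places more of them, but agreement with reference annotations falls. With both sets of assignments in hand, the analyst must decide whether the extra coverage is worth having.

First locate the errors, scoring sequences clustered in both runs separately from those gained or lost:

Error change = change among shared + errors among gained − former errors among lost.

Established clusters also gain edges, so their members can supply most added errors while newcomers are mostly correct. Evidence for this split is limited, so measure yours.

To avoid the damage, raise K through 2, 6, 20, 64 and all neighbours. After each stage, freeze clusters that melt without splitting, and carry forward only each one's most central member, together with all unassigned sequences.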